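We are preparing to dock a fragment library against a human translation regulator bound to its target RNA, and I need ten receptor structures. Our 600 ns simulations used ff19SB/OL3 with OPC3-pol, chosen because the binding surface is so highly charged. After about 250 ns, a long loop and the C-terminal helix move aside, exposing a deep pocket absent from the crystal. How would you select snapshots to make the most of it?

Your docking results will depend far more on whether that pocket is real than on which frames you select. With ff19SB/OL3, OPC3-pol (O3P) can disorganize an RNA-bound protein from its loops and ends. The resulting cavities may score beautifully.

1. Examine the opening. Calculate RMSD for protein and RNA individually, follow helix content, and watch the loop. A helix that unwinds and never recovers, alongside high, widely scattered protein RMSD, suggests damage.
2. Rebuild the ensemble in fixed-charge solvent. Run about four 500 ns replicas with ff19SB/OL3/OPC and four with ff14SB/OL3/SPC/E, using appropriate ion parameters and restraining any structural metals.
3. Record protein-RNA and RNA tertiary contacts from start to finish. OPC can also erode these in microsecond runs, so late frames need equal scrutiny.
4. If the site stays shut, try enhanced sampling with fixed charges.
5. Cluster intact frames on the pocket-lining residues and take ten representatives.

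Experience with O3P is limited, and these checks cannot prove the pocket impossible. Still, I would not buy fragments for a site that appears only as the protein unravels.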